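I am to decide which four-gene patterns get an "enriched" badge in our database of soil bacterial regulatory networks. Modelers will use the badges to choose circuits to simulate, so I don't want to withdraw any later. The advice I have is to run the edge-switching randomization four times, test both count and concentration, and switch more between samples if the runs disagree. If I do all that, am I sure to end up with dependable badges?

No. Repeating the randomization can expose an unstable answer, but agreement doesn't prove an answer correct, and extra switching is only the first remedy to try.

I still have good reason to do it. In the E. coli transcription factor network, under the schedule NetMODE and Kavosh share, runs of 10,000 can give one subgraph z-score p-values many orders of magnitude apart. For our networks I should assume neither stability nor failure. The likely cause is correlation between successive samples. More switching should help if they are simply too close together, but might not if the sampler lingers in a poorly connected cluster of networks.

So here is my procedure. First I'll find out which statistic our program tests and make it save all subgraph counts from every random network. Then I'll run four sets of 10,000 on identical input with different seeds, holding each gene's incoming, outgoing and bidirectional degrees fixed.

For each pattern I'll test the count and also the concentration, which is that count divided by the total of connected four-node subgraphs. Concentration can fall while count rises, so even perfect sampling wouldn't make them interchangeable. Each p-value will be (b + 1)/10,001, where b is the number of random networks that match or exceed the real one. That resolves to about 0.0001, and I won't extrapolate further with z-scores, because the null counts needn't be normal.

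Next I'll compare histograms, means, standard deviations and verdicts across seeds. Where they conflict, I'll increase the switching and compare four new runs. Patterns with strongly correlated counts will be cross-referenced so nobody takes them for independent evidence.

Each entry will show both labeled p-value ranges. A badge will name its statistic and require four runs that agree on enrichment, and any pattern still in conflict after the second round will be entered as unresolved.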